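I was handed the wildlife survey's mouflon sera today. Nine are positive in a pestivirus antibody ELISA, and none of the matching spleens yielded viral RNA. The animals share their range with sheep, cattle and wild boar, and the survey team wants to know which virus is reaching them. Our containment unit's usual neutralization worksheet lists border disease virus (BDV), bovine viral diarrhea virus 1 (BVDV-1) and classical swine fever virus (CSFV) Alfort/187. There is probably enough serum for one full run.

Before anything is thawed, I must get genotype 2 CSFV onto that worksheet. Alfort/187 covers only genotype 1. Domestic sheep that have met a CSFV-related ovine pestivirus can have titers in the thousands against genotype 2, while genotype 1 trails even their modest BDV titers. With the usual list, I could blame border disease and never see a reason to look again.

I will request both Diepholz and Catalonia01, since one serum may recognize them quite unequally. Alfort/187 stays, but I will not spend serum on a second genotype 1 strain. I also want the ovine virus, if anyone can supply it, plus BVDV-1, BVDV-2 and two BDVs, including one circulating nearby.

Next, I will set up all the titrations in parallel and carry them to endpoint. The series must reach beyond roughly 1:30,000, because two off-scale readings cannot be ranked.

For each animal, I will let the best-neutralized strain stand for its species. An average across CSFV genotypes would blur the signal I am looking for. Then I will divide the first-ranked species' titer by the second's. Four or more gives me a closest match, anything less is indeterminate, and I need agreement among animals before describing the population.

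I can write probable BDV only if it finishes ahead of genotype 2 too. Should genotype 2 reach at least four times the BDV and BVDV titers, I will record a suspected CSFV-related pestivirus and refer it to the veterinary authority to exclude CSFV. My titers cannot separate those two. Neither can a CSFV E2 blocking ELISA, though I will run one for support.

How far can I trust this? I am borrowing from scant evidence in recently infected domestic sheep, with specificity untested, and wild mouflon may have old or multiple exposures. To check, I will ask the field team for fetuses, placentas or dead lambs and sequence any pestivirus RNA, since CSFV PCR in the 5′ untranslated region can also pick up the ovine virus.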